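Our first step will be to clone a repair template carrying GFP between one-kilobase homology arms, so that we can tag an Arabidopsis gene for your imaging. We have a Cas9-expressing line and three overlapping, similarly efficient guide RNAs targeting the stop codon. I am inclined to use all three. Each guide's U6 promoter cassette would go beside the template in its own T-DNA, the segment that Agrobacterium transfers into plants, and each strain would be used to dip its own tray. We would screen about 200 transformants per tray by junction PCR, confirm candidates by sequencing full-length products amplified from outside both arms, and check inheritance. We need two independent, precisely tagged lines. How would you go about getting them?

Three overlapping guides could interfere within one cell, since an indel made by one would destroy the others' targets. Here each has its own T-DNA, strain and tray, so each transformant receives only one guide. That removes the competition and spreads the risk of one guide performing poorly.

Would Cas9 also cut the template or the finished allele? With targets spanning the stop codon, inserting roughly 700 bases of GFP there splits the recognition site, which should protect both. The break also lies beside the insertion point, and one-kilobase arms are ample, so I see no reason to redesign the template.

False positives come next. Randomly integrated template, one-sided repair and somatic patches can all confuse a junction screen. However, sequencing full-length products from outside both arms tests for precise insertion at the locus, and inheritance excludes events confined to leaves. Your checks already cover this.

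That leaves yield, because Arabidopsis repairs most breaks by end joining. If precise, heritable targeting occurred in 1% of 600 transformants, I would expect six lines, with about a 98% chance of at least two. At 0.5%, I would expect three, with an 80% chance, and at 0.1% the chance falls to about 12%. Where you land depends heavily on when Cas9 is present. Floral dip delivers T-DNA to the female gametophyte, so Cas9 in the egg cell and early embryo can produce events inherited by the whole plant. Expression from a promoter such as 35S mainly gives somatic events. You have not said which promoter your line uses.

My choice is to use all three guides in separate trays, with the screening and confirmation you describe. My one precaution is to confirm before dipping that your line expresses Cas9 in egg cells or early embryos, and to use one that does if necessary. Given that, I think two independent lines are a realistic outcome, though efficiency varies by locus.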